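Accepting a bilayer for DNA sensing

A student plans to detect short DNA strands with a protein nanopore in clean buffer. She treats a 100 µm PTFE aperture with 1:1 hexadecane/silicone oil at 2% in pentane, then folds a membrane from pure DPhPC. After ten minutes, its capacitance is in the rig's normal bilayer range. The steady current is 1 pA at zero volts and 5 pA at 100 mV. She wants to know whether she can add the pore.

Baseline current arises from amplifier offset together with ions passing through the membrane or around its oil-supported edge. Taking readings at two voltages removes the offset and gives the leak conductance, G = [I(V) − I(0)]/V.

The choice of supporting oil becomes a concern when DPhPC is blended with polybutadiene-b-poly(ethylene oxide). Such hybrids are reported to leak if silicone oil is present, and are better formed after treatment with hexadecane alone. This student's membrane contains only DPhPC, which seals with either pretreatment. The ordinary acceptance test applies, and she has no reason to replace the film or compare oils.

Her readings give (5 − 1) pA divided by 100 mV, or 0.04 nS. That is comfortably under the customary guide of 0.1 nS. A thick plug of oil could also pass little current, but the normal capacitance shows that a thin membrane has formed.

She should add the pore, watch for a discrete insertion step, and check that its conductance is appropriate before introducing the DNA.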